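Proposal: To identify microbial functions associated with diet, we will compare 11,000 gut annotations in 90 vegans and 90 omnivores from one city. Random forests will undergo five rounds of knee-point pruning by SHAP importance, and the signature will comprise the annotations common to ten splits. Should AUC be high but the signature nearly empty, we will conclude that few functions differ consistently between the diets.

Review: This inference treats absence from an intersection as absence of an effect. An intersection also measures how steadily its inputs were ranked. Where many variables carry the same information, different runs can favour different ones, predict equally well, and have almost nothing in common.

Hundreds of diet-associated annotations might each miss the knee in a single split. You would then report a narrow dietary effect when it was broad. High AUC offers no reassurance, because a few features can sustain it in well-separated groups while successive rounds strip out the others.

A nearly empty signature could thus reflect your metric or your stopping point. SHAP can produce smaller unanimous lists than averaged Gini importance, and sometimes empty ones. Not every lab finds this, so please test it on the same ten splits, averaging normalised Gini scores from 20 separately seeded forests per training set before locating the knee. For both metrics and every round, report AUC and the annotations selected in ten, at least eight, and at least one split. Examine the first two rounds before describing the signature as small.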